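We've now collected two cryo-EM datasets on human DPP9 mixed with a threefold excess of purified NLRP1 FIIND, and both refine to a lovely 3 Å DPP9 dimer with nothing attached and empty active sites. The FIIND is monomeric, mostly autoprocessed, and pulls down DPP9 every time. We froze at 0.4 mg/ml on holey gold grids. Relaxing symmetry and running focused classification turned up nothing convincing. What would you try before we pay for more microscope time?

My best bet is that you're missing free UPA. The stable assembly contains DPP9, an intact FIIND and a second, ZU5-free UPA whose N-terminus enters the active site. Autoprocessed FIIND mostly stays together, releasing little UPA, and alone binds weakly, enough for pull-downs but perhaps not grids. This may not hold for every prep, so check it in step 2.

1. Co-express DPP9, tagged FIIND and SUMO-UPA. Insect cell SUMO proteases expose native Ser1213 (otherwise use Ulp1). Purify through the FIIND tag.
2. Run SEC-MALS near your freezing concentration, with and without UPA. Look for a UPA-dependent leading peak around 250 kDa (one side loaded), versus 200 for bare DPP9. Val-boroPro should weaken the ternary complex.
3. If it falls apart on dilution or freezing, try 0.02 to 0.05% glutaraldehyde for 5 to 10 minutes on ice, quench with Tris and repeat SEC. GraFix is the fallback.
4. If only the grids fail, suspect the air-water interface and try graphene oxide.

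Book more time once screening classes show extra density.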